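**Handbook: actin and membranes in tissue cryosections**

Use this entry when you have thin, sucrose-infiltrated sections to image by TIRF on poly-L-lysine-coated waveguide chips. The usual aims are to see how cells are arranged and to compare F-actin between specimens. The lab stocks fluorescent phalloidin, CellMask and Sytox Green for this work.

1. **Assign phalloidin and CellMask to adjacent sections on different chips.** Together they leave bright spots that can exaggerate actin measurements. Phalloidin alone does not, and exchanging Atto647N for Atto565 is no cure.
2. Rinse in PBS at 37 °C for three rounds of 10 minutes, since residual sucrose-methylcellulose blocks labeling.
3. Apply either phalloidin (about 1:100) or CellMask (1:2,000) in PBS for 15 minutes at room temperature. Remove excess with two 5-minute washes.
4. Counterstain both chips with Sytox Green (1:500, 10 minutes), wash twice and mount. Nuclei let you match regions, although fine colocalization is not possible across sections.
5. Bleach the membrane chip through its waveguide until the tissue-free background settles, and only then acquire. Membrane dyes, including DiI and DiO, bind the chip.
6. Verify that actin follows known anatomy and that nearby waveguide is spotless. Support for this procedure is limited and qualitative, so investigate other causes if spots appear without CellMask.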